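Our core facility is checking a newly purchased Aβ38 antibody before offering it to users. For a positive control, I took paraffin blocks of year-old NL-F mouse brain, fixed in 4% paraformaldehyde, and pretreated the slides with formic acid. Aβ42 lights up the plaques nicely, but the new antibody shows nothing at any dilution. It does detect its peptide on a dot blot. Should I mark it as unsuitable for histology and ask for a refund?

Test your control tissue first. Paraformaldehyde followed by formic acid can make Aβ38 undetectable in NL-F plaques while sparing Aβ42, so a good antibody could fail here.

Perfuse a few mice with PBS. Immediately fix one hemisphere for a day in Bouin's fluid (saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid, 15:5:1), and the other in paraformaldehyde. Dry picric acid is explosive. Give both sets of dewaxed sections four minutes in 98% formic acid, then stain and image identically. The evidence is only qualitative, but signal appearing with Bouin's would implicate your preparation.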